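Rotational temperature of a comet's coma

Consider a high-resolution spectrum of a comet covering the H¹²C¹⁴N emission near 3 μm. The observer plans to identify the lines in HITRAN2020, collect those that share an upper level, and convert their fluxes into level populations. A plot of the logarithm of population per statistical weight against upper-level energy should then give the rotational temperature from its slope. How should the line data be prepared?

Each point on a rotational diagram must represent a single upper level. HITRAN2020 does not ensure this for H¹²C¹⁴N, because the branch, and with it the upper J, is wrong for roughly two in five fully assigned lines, bright ones included. Positions, intensities and lower states are sound, so the spectrum looks normal even while the grouping pools emission from different levels.

Preparation therefore begins with the parent list named in the line references, which is almost always the 2014 ExoMol list. After incomplete assignments are set aside, each line is matched to a parent entry with the same lower state, a wavenumber within 0.005 cm⁻¹ and a tabulated intensity within a factor of two. Both intensities must follow the same temperature and abundance conventions. Branch, upper J and upper parity play no part in the search. Where the parent gives another upper J, its branch replaces the listed one, and unmatched lines are flagged.

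Group the fluxes by these corrected upper states, with no wavenumber window, and only then derive the populations and fit the slope.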